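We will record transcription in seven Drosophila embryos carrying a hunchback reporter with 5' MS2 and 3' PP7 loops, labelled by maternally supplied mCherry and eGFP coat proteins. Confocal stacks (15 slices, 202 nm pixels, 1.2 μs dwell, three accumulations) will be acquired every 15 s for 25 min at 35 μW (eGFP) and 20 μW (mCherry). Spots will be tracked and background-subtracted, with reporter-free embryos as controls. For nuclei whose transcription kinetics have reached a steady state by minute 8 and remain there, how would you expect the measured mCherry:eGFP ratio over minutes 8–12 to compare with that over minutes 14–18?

Consider what a coat protein experiences. It was made from the maternal supply, so its fluorophore has generally had ample time to mature. It diffuses in a large pool, binds a newly transcribed loop, stays at the locus for a few minutes at most, and leaves with the transcript. MS2 loops appear first and remain longer than PP7 loops, so the ratio changes as transcription starts. Once initiation, elongation and release are steady, however, the numbers of both kinds of loop are steady too.

The main candidate for drift is unequal bleaching of mCherry and eGFP. Each pixel position receives 1.2 μs of illumination three times in each of 15 slices, or about 54 μs per stack. A molecule also catches light from neighbouring pixels, but still spends nearly all of each 15 s interval in darkness, and the powers you are using are modest. The molecules in a spot at minute 16 are also largely different from those at minute 10, so the spot does not accumulate damage throughout the movie.

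Bleaching would therefore have to deplete the free pool, which background subtraction would not correct. To shift the ratio by 10%, one colour would need to lose roughly 10% more than the other over the 24 stacks between window centres. That seems unlikely at this exposure, especially with protein exchanging with the unilluminated bulk of the syncytial embryo. You can check it from the diffuse nuclear fluorescence in the movies you are already collecting.

I would expect the mCherry:eGFP ratio to be essentially the same over minutes 8–12 and 14–18, within measurement noise. Its absolute value need not be one, because it reflects loop position, occupancy, brightness and detection efficiency, but those factors are shared by both windows.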